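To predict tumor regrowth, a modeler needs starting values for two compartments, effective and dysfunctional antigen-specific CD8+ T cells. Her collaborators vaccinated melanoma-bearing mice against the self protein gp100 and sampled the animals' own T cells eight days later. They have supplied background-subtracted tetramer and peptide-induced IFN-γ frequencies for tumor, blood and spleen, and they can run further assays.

Let B be cells detectable by both assays, U by tetramer only, and V by IFN-γ only. The obvious dysfunctional compartment, tetramer minus IFN-γ, is then (B + U) − (B + V) = U − V. Strong peptide can reveal impaired cells that bind tetramer poorly, so V may exceed U, making that compartment negative.

Instead, run the model with each frequency as an incomplete count, and constrain effectiveness using peptide sensitivity, cytokine per cell and degranulation relative to spleen. Evidence is thin, so check for undercounting by comparing tetramer/IFN-γ ratios between tumor and blood.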